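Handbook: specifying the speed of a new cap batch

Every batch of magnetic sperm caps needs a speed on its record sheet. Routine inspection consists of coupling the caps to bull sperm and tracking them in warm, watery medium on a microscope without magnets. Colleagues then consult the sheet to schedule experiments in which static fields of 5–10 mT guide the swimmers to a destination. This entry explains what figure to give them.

Inspection leaves the cap free to swing, whereas guidance restrains it. That restraint probably changes the tail's waveform, so the inspection figure can fall about 40% below guided speed.

1. Enter 1.6 times the inspection speed, marked provisional. Support for this multiplier is limited, and different caps, species, fluids or narrow channels need fresh measurements.
2. Record three seconds at 500 frames per second, both in the working field and without it. This rate resolves individual beats.
3. Smooth positions across 0.1 seconds before calculating speed, so that wobble is not counted as travel.
4. Subtract a moving average from the cap angle and take the spectral peak as beat frequency. Divide speed by frequency, because the field should lengthen the advance per beat while leaving the rhythm unchanged.
5. Switch the field during one track and watch empty caps too. A reversible gain without drift points to improved swimming.
6. Replace the provisional entry with guided progress along the intended direction, because helical paths overstate useful speed. Recommend 5 mT, since doubling it adds little.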